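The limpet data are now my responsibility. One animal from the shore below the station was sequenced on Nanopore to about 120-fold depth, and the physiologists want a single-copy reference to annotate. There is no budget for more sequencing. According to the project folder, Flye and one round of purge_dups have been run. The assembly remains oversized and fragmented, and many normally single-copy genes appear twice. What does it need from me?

I suspect that the two parental chromosome sets differ enough to assemble separately. That would explain both the extra copies and the fragmentation, since contigs end where the graph branches. Another purge would leave those ends in place. Taking out the reads behind one branch gives the assembler a simpler path.

First I will note the draft's size, N50 and BUSCO scores. Next I will map reads to all draft contigs with LAST and last-split, throw out only those assigned to flagged haplotigs, and assemble the remainder afresh in Flye. The new assembly gets the same treatment, and so on until no haplotigs turn up. Filtering roughly halves local coverage, so each purge needs its own thresholds, and half depth alone will no longer identify a haplotig.

Stopping and choosing are separate decisions. I will tabulate every round and polish the one with the best mix of contiguity and low duplication, provided completeness holds. The original reads should cover it mostly at full depth. I know of no validation in molluscs, so the once-purged assembly remains my baseline.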